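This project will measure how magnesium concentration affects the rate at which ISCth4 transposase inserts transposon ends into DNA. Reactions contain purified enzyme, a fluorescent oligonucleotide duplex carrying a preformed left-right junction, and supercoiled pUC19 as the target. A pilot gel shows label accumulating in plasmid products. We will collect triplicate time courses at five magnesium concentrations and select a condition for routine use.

We will keep the target supercoiled and compare initial rates in the usual way. Topology becomes a concern when this enzyme must create a junction from two ends on a donor plasmid. Supercoiling can leave that reaction undetectable, so such donors are cut before protein is added. Here the junction is supplied ready-made, and only integration is measured. That step favors supercoiled targets, so cutting pUC19 would be expected to slow it.

All reactions will use one plasmid preparation and the same submicromolar enzyme concentration. Each gel will include a no-protein lane and a known amount of labeled DNA as a standard. We will subtract background, sum the fluorescence in the plasmid product bands, and convert it to the amount of label incorporated.

For each replicate, we will fit a line to the early time points, before accumulation slows. We will plot the mean slope and its spread against magnesium concentration and choose the lowest concentration giving a rate near the maximum. The recommendation will apply to integration only.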